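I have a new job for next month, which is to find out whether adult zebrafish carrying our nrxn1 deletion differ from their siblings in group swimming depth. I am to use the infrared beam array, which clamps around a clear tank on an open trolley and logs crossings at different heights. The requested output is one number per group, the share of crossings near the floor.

Ordinarily I would run both genotypes on the trolley and compare floor counts, but that could pass an abnormal line as normal. Shoals of nrxn1 mutants can look ordinary in the open and crowd the surface when enclosed, whereas nrxn2 mutants lose some or all of their bottom-dwelling. Wild types don't visibly shift, so mine won't alert me. Swapping a camera for beams does nothing about the surroundings.

I therefore need a covered black surround with steady overhead light, as well as the open trolley, keeping the tank and water level fixed. Perhaps these mutants process their surroundings oddly, but I would need both runs even if lighting turned out to be responsible.

I'll start with four fresh shoals of ten per genotype per setting, allowing five minutes to settle and ten to record. Beams miss motionless fish, so I'll add side video and score top, middle and bottom thirds. Each shoal counts once. I'll order the panels today and report both genotype gaps, and the change between them, with confidence intervals.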